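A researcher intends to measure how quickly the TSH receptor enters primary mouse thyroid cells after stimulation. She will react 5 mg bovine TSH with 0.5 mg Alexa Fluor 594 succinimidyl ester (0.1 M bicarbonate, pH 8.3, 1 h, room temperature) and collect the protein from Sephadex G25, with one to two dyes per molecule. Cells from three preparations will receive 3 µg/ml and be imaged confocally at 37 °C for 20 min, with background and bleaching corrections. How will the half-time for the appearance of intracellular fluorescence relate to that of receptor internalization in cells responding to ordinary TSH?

The comparison involves two substitutions: labelled TSH stands in for native hormone, and the hormone's position stands in for the receptor's.

The dye removes positive charges from amino groups, and charge contributes to TSH binding. A loss of affinity would not automatically cancel on normalizing the curve, because it could slow receptor occupation. However, one or two dyes spread among many lysines is light labelling, of a kind that glycoprotein hormones generally tolerate. Also, 3 µg/ml is roughly 100 nM if the preparation is pure, well above the concentration needed for activation. A severalfold loss of affinity should therefore matter little. The conjugate would have to bind far more weakly, or bind without activating, to change the answer, and neither is likely. A cAMP dose-response comparison would reveal a major loss, although the remaining unlabelled molecules could hide a small one.

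The other difference is that fluorescence can enter without the receptor, through fluid uptake or labelled impurities, and G25 removes only the free dye. Fluid uptake at this concentration should be small beside receptor-mediated concentration into endosomes. With purified TSH, I would expect most puncta to disappear with excess unlabelled hormone, which is a simple way to confirm this.

Finally, the dye can remain inside after the receptor recycles, so late fluorescence records cumulative uptake. Over 20 minutes, hormone and receptor should largely travel together, making this a modest distortion, though she should not treat the last frame as a plateau if the signal is still rising.

I would expect her half-time to be a fair approximation of receptor internalization with ordinary TSH at the same dose, on a scale of minutes. It may be slightly longer, since binding and the formation of resolvable endosomes take time, but the method is suitable as planned.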